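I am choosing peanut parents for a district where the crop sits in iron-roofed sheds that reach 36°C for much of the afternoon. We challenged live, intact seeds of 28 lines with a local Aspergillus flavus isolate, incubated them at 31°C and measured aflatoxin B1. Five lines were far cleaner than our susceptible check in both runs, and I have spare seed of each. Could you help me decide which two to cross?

Retest all five at shed temperature before choosing. A living seed's defences depend on temperature, so conditions that suit the fungus best need not be the hardest test. Maize that resists at 31°C can become as contaminated as susceptible maize at 35°C, where the fungus still makes abundant toxin. That evidence is narrow and may not transfer to peanut, so check directly.

1. Incubate the five lines, with resistant and susceptible checks, at 31°C and 36°C concurrently. Keep moisture, isolate and duration equal, with at least three replicates in each of two runs.
2. Include killed seeds at both temperatures. Toxin rising with heat only in live seeds suggests failing defences. Little toxin even in killed seeds suggests a suppressed fungus.
3. Score sporulation separately, since it does not reliably track toxin.
4. Analyse log toxin for line, temperature and their interaction, comparing lines within each temperature.

Your checks should separate at 31°C, but keep the hot results even if they converge. Take each line's higher mean and cross the two for which it is lowest. If all five fail hot, look for other parents.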